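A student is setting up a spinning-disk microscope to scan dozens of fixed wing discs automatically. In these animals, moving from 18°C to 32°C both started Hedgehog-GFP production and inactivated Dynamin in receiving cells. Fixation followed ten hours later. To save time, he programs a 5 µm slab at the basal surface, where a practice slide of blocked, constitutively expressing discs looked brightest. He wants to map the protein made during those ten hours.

**Does the practice slide identify the right depth?**

No. Those discs held Hedgehog before the block, so their basal signal could reflect old protein or a higher dose.

**What should the experimental discs look like?**

With production and block starting together, expect discrete spots, more of them apical than basolateral, and no basal membrane accumulation. His slab would miss many.

**What should he program instead?**

He should scan the entire thickness, lumen included, at roughly 0.5 µm intervals. Because the apical bias is only qualitative, his own side views should decide which levels he displays.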